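When success takes several steps, evidence from an early one makes it seem commoner than it is, because later failures go uncounted.

Plant geneticists meet this when testing whether a mutation restores DNA repair. Chromosomes can look whole in the first division of meiosis and fall into fragments in the second, probably because broken pieces are held against their sister copies until these part. Early scoring exaggerates the rescue.

Microbiologists meet it when labelling spores with a fluorescent protein encoded on a plasmid. Almost every spore keeps the plasmid's resistance gene, yet many, for reasons not established, never glow. Keeping the gene says little about whether the protein is produced and assembled on the surface.

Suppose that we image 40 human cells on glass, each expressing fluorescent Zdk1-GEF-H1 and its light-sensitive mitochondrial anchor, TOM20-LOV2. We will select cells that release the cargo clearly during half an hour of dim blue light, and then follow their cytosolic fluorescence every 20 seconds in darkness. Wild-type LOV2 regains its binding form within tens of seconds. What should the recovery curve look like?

It is tempting to draw a return to baseline within three minutes, but that treats preliminary signs as the finished result. Clear release, like drug resistance, shows that the components are present. Reversion, like a tidy first division, comes before the demanding test, which here is whether cargo can move to an anchor and bind it. The predicted curve will be too optimistic, and effects of unbound GEF-H1 might be credited to a lasting cellular change.

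Expect the signal to fall only partly or stay high. This anchor tends to aggregate, which probably explains its poor recapture, although the evidence is too thin to supply a half-time or plateau.

For reversal, use an anchor with moxBFP between coiled-coil linkers, placed between TOM20 and LOV2. Roughly half of cells still fail after prolonged light, so record at least 80 to keep about 40. Allow about half an hour of darkness, and calculate R = (F_lit − F_end)/(F_lit − F_base) from bleach-corrected cytosolic signals at full release, at the end and at baseline. Do this cell by cell, since an average would disguise the mixture as uniform partial recovery.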